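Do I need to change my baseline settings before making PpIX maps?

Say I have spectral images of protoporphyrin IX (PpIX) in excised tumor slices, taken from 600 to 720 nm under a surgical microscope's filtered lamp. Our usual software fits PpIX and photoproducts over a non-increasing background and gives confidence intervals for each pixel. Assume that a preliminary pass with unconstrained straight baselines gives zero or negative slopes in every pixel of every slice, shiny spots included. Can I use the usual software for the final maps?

Yes, you can. A non-increasing background causes trouble when the real background climbs toward 720 nm, which can happen under filtered microscope lamps. The model then cannot follow the data and probably underestimates weak PpIX.

Your preliminary pass settles the matter for these slices. The slopes were free to go positive, and none did, even on the shiny spots, so the constraint excludes nothing your spectra need. Run the usual software with its present baseline, and mark PpIX as detected wherever its coefficient is larger than that pixel's 99.99% confidence half-width.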